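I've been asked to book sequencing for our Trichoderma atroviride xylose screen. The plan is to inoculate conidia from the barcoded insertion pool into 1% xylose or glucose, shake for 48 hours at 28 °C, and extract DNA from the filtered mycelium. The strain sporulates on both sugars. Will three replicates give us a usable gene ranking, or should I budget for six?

That depends on what a replicate samples, and here it is material that never breaks up and remixes. In such a population, a lineage's lucky start can persist and pass for fitness. Fusing germlings probably behave this way, and liquid replicates of this species can correlate at just 0.1. My ranking would be mostly noise, and it's untested whether six flasks would rescue it.

I'll change the harvest before the number. New conidia from agar give roughly 0.6, although the evidence is narrow. I'll pilot three plate replicates per sugar, save starting conidia, and collect and mix the new spores at about 84 hours. Requiring depletion against both the start and the glucose plates will filter out general sporulation defects. I'll book the full run once replicates agree and known xylose mutants drop out.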